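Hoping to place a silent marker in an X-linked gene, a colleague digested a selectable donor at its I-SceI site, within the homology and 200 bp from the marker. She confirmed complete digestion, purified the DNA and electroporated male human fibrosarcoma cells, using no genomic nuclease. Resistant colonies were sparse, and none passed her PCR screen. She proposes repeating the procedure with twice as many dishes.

Doubling the dishes would preserve the likeliest weakness, which is the digest. With these cells and this delivery method, donor opened in advance tends to give around a third of the colonies obtainable by cleavage inside the cell, and targeting suffers too.

She should instead combine 10 micrograms of undigested donor with about 13 micrograms of plasmid expressing nuclear I-SceI in 0.8 mL. She should also relocate the site about 1 kb from the marker, still flanked by homology. At the present spacing, even correctly targeted clones would probably lack the marker.

Her negative screen says little about the locus. Even with intracellular cleavage, targeted clones are on the order of one per thousand resistant colonies, so she needs thousands.

Because this behavior is not established across loci, she should first compare both preparations and a nuclease-free circular control at equal total DNA, correcting counts for plating efficiency. Candidates need two correct junctions, loss of the unmodified product and marker sequencing, repeated after counterselection removes the backbone.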